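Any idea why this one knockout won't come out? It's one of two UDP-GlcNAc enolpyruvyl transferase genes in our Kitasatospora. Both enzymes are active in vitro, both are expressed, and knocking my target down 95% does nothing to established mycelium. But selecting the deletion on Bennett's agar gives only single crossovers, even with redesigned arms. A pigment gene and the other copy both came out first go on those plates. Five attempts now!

My best bet is the selection medium. Even with a backup enzyme, a wall mutant can be unrecoverable on agar where it would grow normally once established. That applies to murG in K. viridifaciens, though the reason is unclear and your gene may differ. Your two successful deletions and redesigned arms make a technical fault unlikely.

For attempt six, select on high-sucrose L-phase medium (LPMA) at 30°C, with Bennett's alongside as the test. Use 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, adding 25 mM magnesium chloride and 5% horse serum after autoclaving. Wait two weeks for tiny colonies. Stay on LPMA through restreaking and screening, since the gene is lost at the second crossover. These cells carry multiple chromosomes, so confirm by PCR that no intact copy remains. Then move mutants promptly to Bennett's or MYM and check for hyphae, as prolonged osmotic stress can select wall-free variants. Compare independent isolates in case of suppressors.

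Your target could also be needed for germination, early outgrowth or making viable spores, since your knockdown tested only established mycelium. Plate the knockdown strain on Bennett's as spores and as mycelial fragments, with repression on from the start and a nontargeting control. Include spores made under repression, since they can carry enzyme over. If only the spores fail, resolve your single crossovers in liquid culture and plate fragmented mycelium or regenerate protoplasts. Keep any such mutant as frozen mycelium.

The next possibility is that this is simply the essential copy, and the remaining 5% is enough. Established mycelium can also coast on existing enzyme, so check whether the knockdown keeps growing through several subcultures. Less likely, the deletion disrupts an essential neighbour. If the gene sits in an operon, make the deletion in frame and spare the last 30 or so codons.

If LPMA fails too, I'd integrate an inducible copy of the target at a phage attachment site in a single crossover strain, then resolve it with inducer present, alongside an empty vector control. Getting deletions only with the extra copy shows that the gene is needed for recovery under these conditions, while failure in both points to polarity, poor complementation or recombination at that locus. In parallel, try the other paralogue under a strong constitutive promoter, as rescue would mean that the difference is just timing or dose. If no clean null appears, the inducible strain gives you a depletion mutant to work with.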